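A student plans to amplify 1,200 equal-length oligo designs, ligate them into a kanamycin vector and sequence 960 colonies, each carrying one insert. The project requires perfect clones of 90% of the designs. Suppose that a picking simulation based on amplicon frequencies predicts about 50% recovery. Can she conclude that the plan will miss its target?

Model answer: The forecast skips a stage at which sequences may be recovered unequally, and such stages can make common members scarce. In plant transposon mapping, likewise, some real insertions yield very few reads, probably because their junctions amplify or align poorly. Cloning can distort an oligo pool enough to make an amplicon forecast far too hopeful.

To mislead her, however, that distortion must be able to change the verdict. With 960 single-insert colonies she can obtain at most 960 designs, or 80%, whatever their frequencies. She can therefore accept the simulation's verdict without further measurement. The plan falls short of the required 1,080 designs and must be revised.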